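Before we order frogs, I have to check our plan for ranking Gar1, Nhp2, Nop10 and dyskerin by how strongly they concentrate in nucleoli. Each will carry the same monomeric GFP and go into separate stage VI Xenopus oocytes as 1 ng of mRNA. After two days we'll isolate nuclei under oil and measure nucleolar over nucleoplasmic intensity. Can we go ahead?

Differences in fluorophore brightness would ordinarily trouble a ranking, but all four share one tag and each gives an internal ratio.

We are, however, treating recent arrivals as a fair sample of an established population. That holds only when old and new molecules mix. A component that is fixed in place keeps its unlabelled copies, so the most permanent members can score lowest.

Our nucleoli will be fully formed before any GFP is translated. The ranking would reflect ease of entry, and we'd understate the core subunits, perhaps calling them nucleoplasmic.

So the plan isn't ready. In these oocytes, tagged Gar1 and Nhp2 concentrate in the dense fibrillar component, but dyskerin and Nop10 don't detectably accumulate, probably because their binding sites are already taken and rarely open up. Dyskerin does accumulate in embryos.

I'll pilot all four there, so that the comparison stays within one system. That means 100–500 pg at the one- or two-cell stage, titrated to the lowest clearly visible dose, with unwashed nuclei measured about a day later, after gastrulation. Nop10's behaviour in embryos is unknown, so if its ratio stays near one, I'll mark it unresolved and leave it out of the ranking.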